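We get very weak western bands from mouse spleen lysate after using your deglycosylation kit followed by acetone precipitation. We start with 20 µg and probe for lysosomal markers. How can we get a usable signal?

Skip the acetone precipitation, because a 20 µg pellet is easily lost and membrane proteins redissolve poorly. Standard PNGase F digests can go straight onto the gel with concentrated sample buffer. If you must precipitate, air-dry only briefly and redissolve in SDS sample buffer at 70 °C for ten minutes.

To locate the loss, run equal inputs of untreated lysate, mock digest, direct digest and precipitated digest. A weak mock suggests spleen proteases or heat aggregation, so add inhibitors and denature more gently. Loss only with enzyme suggests a glycan-dependent epitope, so try an antibody against the cytoplasmic tail. The LAMP-2 clone GL2A7 can lose its signal after PNGase F, though not in every lab, so if you use it, compare both antibodies on one digest. If everything is faint, load 40 µg and use a more sensitive substrate.

Probe the whole membrane, since LAMP-1 and LAMP-2 drop to around 40 to 50 kDa.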